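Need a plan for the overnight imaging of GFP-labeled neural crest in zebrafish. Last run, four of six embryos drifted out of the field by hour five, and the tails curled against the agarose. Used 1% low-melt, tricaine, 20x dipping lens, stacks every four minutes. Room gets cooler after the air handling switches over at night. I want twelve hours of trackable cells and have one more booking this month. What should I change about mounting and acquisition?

I'd free the tails and stabilize the temperature. A growing embryo encased in 1% agarose buckles and pushes itself out of position, while the cooling room adds stage and focus drift. Check the old movies: if debris and embryo move together, the dish or agarose slab shifted, whereas an embryo moving alone points to growth or twitching.

For cranial crest, mount dechorionated embryos in 0.8 to 1% low-melt cooled to about 35°C, then cut away the agarose behind the yolk, leaving room for twelve hours of extension. For trunk crest or embryos younger than about 24 hours, use 0.3 to 0.5% in narrow troughs molded in a firm agarose bed. Anchor the agarose to a dry, scratched dish so it can't lift, and clamp the dish.

Put tricaine at 0.016 to 0.02%, buffered to pH 7, in both agarose and bath, and check the touch response before starting. If twitching persists, alpha-bungarotoxin mRNA injected at the one-cell stage is a good alternative. Fill the dish generously and cover it loosely around the lens to limit evaporation.

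Hold the bath at 28.5°C, measured with a probe, using an enclosure warmed for at least two hours. Without one, use a dish heater, ideally with an objective heater, and shield the microscope from the vent. Let the mounted embryos settle for 30 minutes.

Keep the four-minute interval, with 2 to 3 micron steps, 30 to 50 microns of spare depth on each side, and the lowest laser power that lets you follow cells. Zoom out, leave space in the direction of migration, and slow the stage between positions. If six stacks won't fit the interval, mount eight and image the best four. Recenter after the air handling switches, and correct residual drift with Fiji's Correct 3D Drift before tracking.

Before the booking, try both mounts overnight in an incubator and photograph them at the start and end. Use whichever keeps embryos straight and in place.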